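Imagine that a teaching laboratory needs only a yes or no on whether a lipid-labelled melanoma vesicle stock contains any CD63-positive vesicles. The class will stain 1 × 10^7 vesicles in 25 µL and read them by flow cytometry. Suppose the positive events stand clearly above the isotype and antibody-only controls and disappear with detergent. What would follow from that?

Incomplete staining removes vesicles from the positive count and does not create positives. Hence, after controls exclude background, the number detected is a lower bound on the number present. Such undercounting matters when a percentage is wanted, since some melanoma vesicle and antibody combinations read about fourfold lower for CD63 in 25 µL than in 100 µL. Here only presence is asked. A lower bound clearly above zero settles that, and detecting more could not reverse it. Keep the 25 µL stain and, given that signal, report that CD63-positive vesicles are present.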